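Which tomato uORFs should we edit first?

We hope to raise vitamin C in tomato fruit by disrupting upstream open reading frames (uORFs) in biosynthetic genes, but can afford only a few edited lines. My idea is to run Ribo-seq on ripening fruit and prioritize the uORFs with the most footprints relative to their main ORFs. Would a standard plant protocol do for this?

Best answer: I would replace the usual 27–36 nt size selection with roughly 20–38 nt. Arabidopsis and maize have shorter footprints that can be overrepresented near start codons, and excluding them likely pulls uORF scores down, maybe only marginally. They tend to be a small fraction, but reports from different labs are mixed, so find out what your tomatoes give.

Score two or three replicates twice from raw, in-frame counts, once with every footprint and once with the 27–36 nt subset. If the same candidates lead, edit those. If the order reliably changes, compare short, long and combined scores, and shortlist the candidates the narrow window would have missed too.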